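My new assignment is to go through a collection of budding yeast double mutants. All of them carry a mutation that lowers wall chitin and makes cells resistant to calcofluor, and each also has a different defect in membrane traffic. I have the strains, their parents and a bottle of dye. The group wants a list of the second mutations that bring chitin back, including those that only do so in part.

I will pour synthetic complete plates buffered to pH 7.0, with about 50 µg/mL calcofluor. Each liter takes 100 mL of sterile 0.7 M potassium phosphate, added after sterilizing and before the dye, which would otherwise precipitate.

YPD would let me down at either dose. At 50 µg/mL it can make partial suppressors look resistant, and at 100 µg/mL it can stop trafficking mutants that have no additional chitin. Synthetic medium reportedly increases chitin production, which may explain why it exposes small gains.

This rests on little evidence and may vary with background, so a small batch comes first. I need the lowest dose at which chs6Δ apl6Δ grows worse than chs6Δ while chs6Δ apl1Δ is spared. Wild type and chs6Δ apl2Δ will show me strong sensitivity.

Then I will spot tenfold dilutions with and without dye and read them after two and three days at 30°C. Strains repeatedly inhibited by dye more than their resistant parent go forward, along with doubtful negatives, to a chitinase-based chitin assay. Only a measured increase earns a place on my list.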